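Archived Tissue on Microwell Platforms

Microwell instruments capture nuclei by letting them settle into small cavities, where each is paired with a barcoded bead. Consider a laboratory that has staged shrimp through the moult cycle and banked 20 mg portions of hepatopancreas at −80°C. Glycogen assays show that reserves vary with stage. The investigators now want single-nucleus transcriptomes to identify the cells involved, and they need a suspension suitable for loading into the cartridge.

The tissue dictates the preparation, whichever instrument follows. Frozen hepatopancreas sheds its nuclei on thawing in buffer, and conventional Tween-20 lysis can degrade them beyond use. Both detergent and lysis incubation are therefore omitted.

Each portion is thawed directly in 1 mL of ice-cold buffer containing approximately 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. One minute of fine mincing is followed by half a minute of P1000 pipetting and half a minute with a P200. Successive 40 µm and 20 µm strainers remove fragments that could obstruct the wells. The vessel and strainers are rinsed with 1 mL of the same buffer, and the filtrate receives 3 mL of wash, which contains the same salts and 40 U/mL RNase inhibitor. After centrifugation (500 g, five minutes, 4°C), the pellet is taken up in 400 µL of wash.

These conditions rest on limited, qualitative evidence. A stained practice sample should show smooth, free nuclei before any cartridge is committed.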